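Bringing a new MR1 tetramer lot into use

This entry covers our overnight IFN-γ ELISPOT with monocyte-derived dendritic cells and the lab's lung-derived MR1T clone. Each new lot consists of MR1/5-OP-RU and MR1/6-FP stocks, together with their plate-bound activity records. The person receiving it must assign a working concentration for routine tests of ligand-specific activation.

1. Test MR1/6-FP with dendritic cells and the clone at every agonist dose. High concentrations can stimulate in coculture despite a negative plate-bound record.
2. Span 0.01 pM through the highest planned dose, because the agonist acts early and any control upturn comes late.
3. Graph both series against reagent-free cocultures, so that a climbing control stays visible.
4. Assign a clearly active, unsaturated dose with 6-FP at background, to avoid overstating specificity.
5. Log any upturn's onset, because evidence from one clone cannot predict ours.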